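A pathologist might naturally assume that a prostate gland stripped of its muscle coat has become invasive. In mice with MYC-driven tumours, though, the coat disappears while lesions are still contained. Unequivocal invasion also requires losing the basal lining and infiltrating nearby tissue.

A zoologist might equally expect more fluid-engulfing cups to mean more uptake. Yet Hydra treated with gadolinium forms extra cups without detectably gaining dye-filled vesicles, for reasons still unsettled. Both observers risk mistaking a beginning for a completion.

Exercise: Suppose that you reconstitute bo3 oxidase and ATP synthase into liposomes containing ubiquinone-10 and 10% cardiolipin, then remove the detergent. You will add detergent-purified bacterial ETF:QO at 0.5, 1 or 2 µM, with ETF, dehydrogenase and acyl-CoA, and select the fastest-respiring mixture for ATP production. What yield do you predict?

Solution: The selection rests on an intermediate event, which overstates success whenever the remaining steps fail. Respiration corresponds to the lost coat or the cup, and ATP to invasion or the filled vesicle. Since respiration can continue without a proton gradient, the winning mixture may be useless.

Predict little or no ATP. The analogies cannot supply the threshold, but ETF:QO added to finished vesicles is known to impair synthesis from 0.5 µM, probably through proton leak. NDH-2, by contrast, is tolerated at 1 µM. Replace the titration with co-reconstitution: to 4 mg of liposomes in 0.5% cholate, add 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO. Incubate for 15 minutes at 4 °C before desalting, and judge the vesicles by gramicidin-sensitive ATP.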